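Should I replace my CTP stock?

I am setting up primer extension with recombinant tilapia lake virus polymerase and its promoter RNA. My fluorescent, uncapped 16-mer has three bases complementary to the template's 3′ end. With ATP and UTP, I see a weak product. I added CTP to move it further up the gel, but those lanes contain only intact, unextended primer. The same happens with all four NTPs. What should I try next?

Gels like this arise when a primer reaches for a template base that the protein has tucked away. Your polymerase puts the second base from the 3′ end in the incoming nucleotide site (+1) and buries the third in a pocket. A three-match primer therefore sits badly. It extends a little until you supply CTP, which pairs with base 2 and probably displaces it. That competition is inferred and has not been measured directly.

Remove the primer's last base so that it ends opposite base 2. Adding matches for stability would not address the problem. Run old and new primers side by side with ATP/UTP, ATP/UTP/CTP, and all four NTPs. If the new product lengthens with the same CTP, your stock is fine.

Using a labelled NTP, also run a no-primer lane and a lane with a dinucleotide complementary to bases 1 and 2. The first may well be empty, so rely on the second to show activity. Finally, check that stalled products equal primer length plus last position copied, minus overlap.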